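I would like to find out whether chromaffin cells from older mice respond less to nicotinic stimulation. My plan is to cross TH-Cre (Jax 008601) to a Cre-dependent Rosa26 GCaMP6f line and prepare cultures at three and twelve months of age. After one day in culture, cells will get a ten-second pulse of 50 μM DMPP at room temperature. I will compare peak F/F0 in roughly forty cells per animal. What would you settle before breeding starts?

The TH-Cre driver is what catches my eye. With this reporter, it labels chromaffin cells patchily, and coverage varies widely between cultures. Cells that barely glow at rest give a DMPP peak F/F0 seven to eight times smaller than their bright neighbors, although time to peak and half-width hardly differ. Dividing by F0 therefore won't protect you, and a few extra dim cells in the older cultures could pass for an effect of aging.

Since breeding hasn't begun, use Sox10-Cre (Jax 25807). It labels essentially all chromaffin cells and gives reliably large responses, roughly fifteen times baseline. Confirm coverage by staining for GFP and tyrosine hydroxylase.

Should you image any TH-Cre animals, hold settings constant and report counts, amplitudes and kinetics separately for high and low basal fluorescence. Weak expression may explain the small ratios, so check indicator level by saturation with ionomycin and high calcium, subtracting reporter-negative cells, before interpreting them as less calcium.

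Build both age cohorts on Sox10-Cre, and compare per-mouse means.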